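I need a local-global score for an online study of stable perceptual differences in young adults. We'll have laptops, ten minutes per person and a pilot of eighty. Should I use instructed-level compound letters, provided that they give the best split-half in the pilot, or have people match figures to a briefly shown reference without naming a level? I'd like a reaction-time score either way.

Your criterion compares a session with itself, while your question reaches beyond it. Such checks miss anything that shifts a whole batch of observations together. Mouse researchers can find strong evidence of slowed aging that vanishes in another cohort, probably because the fitted curve is sensitive to conditions that each cohort shares.

Your batch is one person's sitting, so a bias peculiar to that day would count as reliable and steer you towards the letters. Choose matching. Split-half can rank these scores backwards: letter bias is consistent on the day but retests at 0.3-0.4, probably owing to temporary states, whereas matching can retest near 0.7 even by reaction time. The latter evidence is thin, so run your pilot twice.

Mix 32 free-choice trials with 32 single-match trials, scoring the latter as median correct local minus global time. If their split-half is low, wait for the retest, because even after correction so few trials cannot establish an upper limit.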